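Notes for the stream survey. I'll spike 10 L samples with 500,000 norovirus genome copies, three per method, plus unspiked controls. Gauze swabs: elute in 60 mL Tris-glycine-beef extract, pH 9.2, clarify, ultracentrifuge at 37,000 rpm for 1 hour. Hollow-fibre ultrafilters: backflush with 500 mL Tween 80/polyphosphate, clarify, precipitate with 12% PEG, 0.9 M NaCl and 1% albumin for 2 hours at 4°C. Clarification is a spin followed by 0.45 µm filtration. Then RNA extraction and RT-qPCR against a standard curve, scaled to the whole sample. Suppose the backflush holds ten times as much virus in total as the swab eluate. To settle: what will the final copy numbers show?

Your two filters feed different concentration steps, so the final numbers include those losses too. To erase the gap, though, PEG recovery would have to be ten times worse than ultracentrifugation. Your PEG and salt concentrations suit norovirus, and albumin provides a carrier that helps a two-hour precipitation. Ultracentrifugation has its own pelleting and resuspension losses, so I'd expect a difference of roughly two- or threefold at most.

The additives also do other things. Tween and alkaline beef extract limit sticking to debris and the 0.45 µm membrane, and the capsid should tolerate brief exposure to either. Polyphosphate can carry through and bind magnesium, while beef extract and stream humics can also inhibit RT-qPCR. At the usual polyphosphate level of about 0.01%, with RNA purification afterwards, tenfold extra inhibition in the backflush seems unlikely. Your standard curve won't reveal inhibition, so check a diluted extract or add control RNA.

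You should see clearly more copies from the ultrafilters, on the order of tenfold and plausibly anywhere from roughly threefold to thirtyfold. Both totals should fall below the 500,000 spiked, after allowing for any background in the unspiked controls. Report the ratio as a comparison of the two complete workflows.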